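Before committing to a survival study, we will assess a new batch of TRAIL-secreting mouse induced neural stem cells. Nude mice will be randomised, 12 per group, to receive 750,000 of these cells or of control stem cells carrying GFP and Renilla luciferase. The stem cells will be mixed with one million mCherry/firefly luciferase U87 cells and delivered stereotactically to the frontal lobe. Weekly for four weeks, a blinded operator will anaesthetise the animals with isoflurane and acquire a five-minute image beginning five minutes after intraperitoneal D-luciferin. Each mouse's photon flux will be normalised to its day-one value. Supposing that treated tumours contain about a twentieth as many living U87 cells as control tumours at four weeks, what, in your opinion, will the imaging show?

Let's start with what makes the light. D-luciferin reports firefly luciferase in living, ATP-containing U87 cells. Renilla needs coelenterazine, so the stem cells contribute nothing, and our starting expectation is a twentyfold difference.

Could light per cell differ enough to spoil that? A million cells occupy roughly two to four cubic millimetres, and control tumours may reach many tens. Large tumours can have poorly supplied centres, which dims them, but they also have leakier vessels and reach closer to the skull, which brightens them. We are also imaging at five to ten minutes, usually before the intraperitoneal peak, although both groups share that timing. Together these effects might shift the ratio roughly twofold. To erase it, each control cell would have to appear twenty times dimmer, which is implausible for well-vascularised U87 tumours at the same site. We should just check that the brightest controls don't saturate the camera in five minutes.

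Next we set the speed of killing against the baseline. TRAIL can trigger apoptosis within hours, so treated mice may already have lost cells by day one, and normalising would divide out that early benefit. If a quarter were gone, our twentyfold difference would become fifteenfold, and if half were gone, tenfold. Hiding it would take about 95% killing on the first day with no further advantage afterwards. That is unlikely with cells that keep secreting and a target that is only moderately sensitive, and the raw day-one flux would reveal it.

So we should see the curves separate clearly, with control signal climbing steeply and treated signal lagging far behind. At four weeks, treated flux should be roughly 5% of control, and the normalised values should show about a ten- to twentyfold reduction. That would fairly reflect the lower living tumour burden and support proceeding to the survival study.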